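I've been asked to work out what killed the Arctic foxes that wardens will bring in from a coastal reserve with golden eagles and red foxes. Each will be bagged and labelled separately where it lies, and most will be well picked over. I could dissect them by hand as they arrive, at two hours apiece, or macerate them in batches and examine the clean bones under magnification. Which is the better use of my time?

Mixing up remains would be the obvious concern, but individual bags and labels take care of it.

What bothers me is that these specimens will already have lost most of their evidence, and cleaning would subtract more. Keeping only the most durable part works if the event reliably marks that part. Otherwise it discards the last traces and leaves a convincing blank.

An eagle can kill an Arctic fox without piercing the skull, and then cut through ribs while feeding. From bare bones I would probably find too few eagle kills, and might charge the ribs to red foxes.

I'll dissect by hand, starting with the jaws. A fox may keep feathers between them, presumably torn from its attacker, when the fatal wounds have long been eaten, and maceration would wash those away. I'll note whether the mouth is closed, inspect the cheeks, tongue and throat, and photograph and dry-store any feathers for identification. After swabbing wound edges for DNA, I'll skin the nape and shoulders. Talon punctures with hemorrhage will establish an eagle kill. Eagle feathers in the mouth, with nothing suggesting a different killer, will earn a "probable", and cut ribs alone will earn no verdict.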